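Chelating calcium is meant to test whether Clostridioides difficile spores need it as a germination signal. Germination stops, making the signal look essential, but the chelator probably also takes away traces needed as a cofactor.

Removing lysines from GFP is meant to spare stalled chains from degradation in yeast, so that aggregates can be seen. But this GFP accumulates poorly, possibly through misfolding, and plain extracts show none. Both removals take more than intended.

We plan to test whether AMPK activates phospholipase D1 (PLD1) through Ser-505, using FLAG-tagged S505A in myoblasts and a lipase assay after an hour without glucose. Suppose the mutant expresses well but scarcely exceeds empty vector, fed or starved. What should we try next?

Here too, one alteration must remove a single function, and whatever else depends on the altered part can go with it.

- The alteration is alanine, like the chelator or lysine removal.
- The target is phosphorylation, like signalling or degradation.
- The casualty is resting activity, like the probable cofactor or GFP abundance.

A dead lipase cannot respond, so phosphorylation would get undeserved credit.

Try S505Q. On thin evidence, and for unknown reasons, alanine here abolishes basal activity, whereas glutamine preserves it and still blocks phosphorylation. At matched expression, subtract the vector's resting activity from mutant and wild type, and require a ratio near one before starving cells. At untested sites, build both substitutions and let that ratio choose.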